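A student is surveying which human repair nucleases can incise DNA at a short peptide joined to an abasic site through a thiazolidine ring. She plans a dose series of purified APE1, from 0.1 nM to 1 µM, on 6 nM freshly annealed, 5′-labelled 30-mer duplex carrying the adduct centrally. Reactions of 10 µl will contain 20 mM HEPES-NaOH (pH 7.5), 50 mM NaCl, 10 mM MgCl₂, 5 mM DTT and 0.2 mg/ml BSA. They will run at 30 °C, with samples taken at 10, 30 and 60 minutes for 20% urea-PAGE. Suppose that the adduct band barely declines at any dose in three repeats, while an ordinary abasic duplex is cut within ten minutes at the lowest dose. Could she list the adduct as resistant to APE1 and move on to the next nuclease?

At first sight this would be a strong negative. The control turns over 6 nM substrate with 0.1 nM enzyme in ten minutes, at least six turnovers a minute, so the APE1 is active. At 1 µM it outnumbers the adduct about 170 to one, so slow product release cannot hide cleavage. If I take "barely declines" as under 10% in an hour, the rate is below about 0.002 per minute, at least 3,000 times slower than the control.

Could the substrate mislead me? A freshly annealed 30-mer should stay paired at 30 °C in this salt. If the adduct reverted to a plain abasic site, it would be cut, giving a false positive. Incision near the centre would roughly halve the labelled strand, which the gel would easily show. None of these explains a persistent band.

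But my comparison assumes that the buffer suits both reactions equally. APE1 cuts ordinary abasic sites well at 10 mM magnesium, whereas its incision beside bulkier, base-containing lesions such as alpha-anomeric nucleotides is favoured by much lower magnesium and slightly acidic pH, and is strongly suppressed at high magnesium. A thiazolidine carrying a peptide could behave like those lesions. The abasic control would then look perfect while saying nothing about the relevant activity. Free magnesium in cells is typically only 0.5 to 1 mM, so the untested condition is also the more physiological one.

How large would the suppression need to be? A half-life of 30 minutes, which she would certainly score as incision, is about 0.02 per minute, only some tenfold above my limit. I cannot exclude a buffer effect that large. Nor can I count on the high dose to overcome it, because once the DNA is bound, extra enzyme does not speed a slow cutting step. Three repeats would simply share the limitation.

I would not let her list it as resistant yet. I am confident the result would support only "not incised in this buffer", though APE1 may still prove inactive. She should repeat the upper doses at about 0.5 mM MgCl₂ and pH 6.8, with an alpha-deoxyadenosine duplex as the positive control, and move on if that is cut while the adduct survives.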